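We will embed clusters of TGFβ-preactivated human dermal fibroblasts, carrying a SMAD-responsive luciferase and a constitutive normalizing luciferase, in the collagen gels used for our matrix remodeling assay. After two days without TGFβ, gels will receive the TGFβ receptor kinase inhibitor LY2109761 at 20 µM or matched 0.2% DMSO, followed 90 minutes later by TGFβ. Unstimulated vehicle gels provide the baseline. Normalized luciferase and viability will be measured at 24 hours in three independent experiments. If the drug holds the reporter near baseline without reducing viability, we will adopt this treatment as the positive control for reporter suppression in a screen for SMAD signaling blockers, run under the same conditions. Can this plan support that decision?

I need a treatment that reliably suppresses this reporter under the screening conditions. At 20 µM, LY2109761 may inhibit other kinases, which would matter if I were attributing a remodeling phenotype to one receptor. A positive control for reporter suppression doesn't need that selectivity.

Could the drug fail to reach the clusters? For a small molecule in a hydrated gel, I estimate diffusion over a millimeter in tens of minutes, so 90 minutes is reasonable. Poor penetration or loss of activity would in any case leave the reporter high, so neither would lead me to adopt a bad control.

Preactivation gives me more pause. These cells may sustain their own TGFβ signaling after two days of withdrawal, raising the baseline and shrinking the response. Staying near baseline would mean little if added TGFβ did nothing. But the plan includes both stimulated and unstimulated vehicle gels, so I will see that window directly. Residual luciferase from preactivation is common to all arms, and blocking autocrine signaling could simply take the treated gels below baseline.

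Could the suppression be false? Cell loss is covered by viability and the constitutive luciferase, and solvent effects by matched DMSO. A general shutdown of expression should lower both signals, while a ratio driven down by a rising normalizer would be evident in the readings already collected. Direct inhibition of the reporter enzyme isn't formally excluded, but this drug blocks the kinase that activates SMAD2 and SMAD3, and the decision only requires dependable suppression of the readout.

Transfer to the screen needs no extrapolation, since the conditions are the same, and three independent experiments should show whether such a large effect repeats.

The plan can support the decision. I would run it as written and adopt the treatment if it consistently prevents the induction seen with vehicle while preserving viability.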